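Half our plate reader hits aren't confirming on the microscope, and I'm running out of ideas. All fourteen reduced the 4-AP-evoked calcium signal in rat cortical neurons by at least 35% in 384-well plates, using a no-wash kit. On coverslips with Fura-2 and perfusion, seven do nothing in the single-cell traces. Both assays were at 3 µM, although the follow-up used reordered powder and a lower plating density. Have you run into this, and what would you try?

My first suspect is plating density. In dense wells, 4-AP drives synchronised network bursting, which many compounds suppress. Sparse, perfused neurons may respond more through their own excitability, so real network inhibitors can look inactive.

If your traces cover only cell bodies, reanalyse your existing movies for neurites and the whole field. The plate reader includes dendrites, so a hit that reduces NMDA receptor influx there might barely change the somatic signal.

The quickest bench test is one plate comparing original stock with reordered powder at both densities, including two confirmed hits and NBQX (10 µM) plus D-AP5 (50 µM). I'd work through the causes in this order:

1. If both batches work only in dense wells, the effect probably needs the network. Match coverslip density and age to the screen, and compare burst frequency and integrated signal as well as peaks.
2. If only the original stock works, suspect an impurity, breakdown product or concentration error. Check both by LC-MS, remembering that it can miss metal contamination.
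3. If both work at either density, check for interference with the kit. Look for a baseline drop on compound addition or a reduced ionomycin response, then retest with a washed dye.
4. If they pass that too, suspect delivery. Lipophilic compounds stick to perfusion tubing, so add them directly to a static bath, matching the plate's preincubation time and temperature.

If it's still unresolved, image the screening plate itself with the kit, using 0.3–10 µM compound and measuring both somata and neurites, before discarding any of the seven.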